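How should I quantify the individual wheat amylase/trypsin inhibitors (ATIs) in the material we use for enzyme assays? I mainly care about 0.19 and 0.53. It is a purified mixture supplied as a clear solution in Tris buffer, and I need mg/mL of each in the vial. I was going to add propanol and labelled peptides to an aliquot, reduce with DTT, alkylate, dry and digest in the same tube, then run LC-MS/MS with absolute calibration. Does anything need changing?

Your plan is suitable as it stands.

Propanol and DTT raise a concern when ATIs have to be recovered from flour. Hot propanol extraction followed by acetone precipitation can give less 0.19, 0.53 and WASI than mild ammonium bicarbonate, even when bulk protein yield looks complete. Reports on that are mixed, so anyone starting from flour should compare the two on their own samples.

Your proteins are already dissolved, and you are asking only what the vial contains. You discard neither a residue nor a supernatant, so an extraction would have nothing extra to recover. Go ahead as follows.

1. Mix the stock gently and pipette replicate aliquots of known volume.
2. Bring each to equal volumes of Tris buffer, pH 8.5, and 1-propanol. Add known amounts of the labelled peptides.
3. Reduce, alkylate and dry in that tube. Take the material up in digestion buffer and incubate overnight with trypsin.
4. Check by hand which proteins each peptide belongs to. Wheat databases contain redundant entries, and your two main targets are about 94% identical.
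5. Run the digests alongside your calibrants, and convert the ratios of unlabelled to labelled peak areas into nanomoles per aliquot.
6. Measure 0.53 using a peptide specific to it. Subtract that molar amount from the amount given by the shared peptides to obtain 0.19.
7. Multiply nanomoles by molecular mass in kDa to get micrograms. Divide by the original aliquot volume in microlitres to get mg/mL.

As with any peptide assay, the labels compensate for ion suppression but cannot correct incomplete digestion. Confirm once that a longer digestion does not raise the result, and then report the mean and spread of your replicates.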